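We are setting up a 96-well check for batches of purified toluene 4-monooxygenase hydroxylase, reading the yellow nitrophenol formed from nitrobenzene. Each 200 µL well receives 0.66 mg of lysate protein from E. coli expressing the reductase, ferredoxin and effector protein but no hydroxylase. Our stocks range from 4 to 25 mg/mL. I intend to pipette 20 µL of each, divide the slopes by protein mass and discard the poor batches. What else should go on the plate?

Each batch needs its own dilution series. A fixed 20 µL delivers about 0.12 to 0.76 mg of hydroxylase per mg of lysate protein, so you could discard your most concentrated batches simply because you overdosed them. With a fixed supply of partners, extra hydroxylase can reduce total turnover, probably by holding the effector and ferredoxin in incomplete complexes. Dividing by mass cannot correct that.

1. Pool the lysate and keep it at 0.66 mg of protein per well. It has no hydroxylase of its own, so it needs no inactivation.
2. Dilute each batch to deliver 0.1 mg per mg of lysate protein, which is 66 µg. Give neighboring wells 17, 33 and 132 µg in the same volume. As little as 165 µg could already be too much.
3. Reserve wells for buffer, lysate alone and nitrophenol standards in lysate. If you have a trusted batch, run a low dose of it with and without 132 µg of each test batch. A slower reaction after the addition reveals inhibition.
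4. Add substrate, warm to 30 °C, start with NADH and record initial slopes at a constant pH.
5. Subtract the lysate-only slope, convert to nmol/min and divide by mg of hydroxylase. Compare these apparent specific activities only where doubling the dose doubles the net rate, and only within one lysate pool.
6. Retest silent batches at lower doses, or with purified ferredoxin and effector equimolar with the hydroxylase. Let the lysate continue to provide the native reductase.
7. Examine any that remain silent for loss of the γ subunit or fewer than two irons per αβγ unit.

The 0.1 ratio is borrowed from sparse evidence on a related enzyme, and partner trapping has not been proved. Use the first plate to find where your own curve turns down.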